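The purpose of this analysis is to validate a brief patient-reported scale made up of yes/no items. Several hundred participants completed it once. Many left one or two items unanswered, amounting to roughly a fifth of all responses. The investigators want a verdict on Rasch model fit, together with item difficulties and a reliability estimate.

The unanswered fifth matters because Q1 compares observed with expected item counts inside score groups, and treats any inserted value as a real response. Inserting the likeliest value for a person and item pushes those counts towards all or nothing. Recalibration cannot compensate, so a correct model may be rejected in many or most samples, even under completely random nonresponse.

Accordingly, the primary analysis will apply marginal maximum likelihood to available responses without imputation. We expect somewhat reduced reliability and only a modest surplus of false rejections. Fit will be cross-checked among complete responders, whose parameter estimates will be set aside because nonresponse may depend on the trait.

Any secondary analysis needing imputation will use Bernoulli draws with p = 1/(1 + exp(δ − θ)), for estimated difficulty δ and ability θ, restricted to participants who answered most items. Rounded person means will not be used, as they can pass Q1 while inflating reliability and roughly doubling latent variance.

These expectations rest on limited evidence from short scales. We will verify them by simulating from our fitted model, deleting responses at our rates and repeating the analysis.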